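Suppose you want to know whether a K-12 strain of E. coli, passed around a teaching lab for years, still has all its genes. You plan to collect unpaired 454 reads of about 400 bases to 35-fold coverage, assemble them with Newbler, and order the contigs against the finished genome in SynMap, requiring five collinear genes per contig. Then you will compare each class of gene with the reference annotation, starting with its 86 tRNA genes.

How many should you expect from an intact strain? About 46. Straight subtraction would have you announcing forty deletions, and going to 50-fold coverage would leave the shortfall in place.

Nearly all the absentees belong at contig breaks, about two thirds in tandem tRNA clusters and a quarter in rRNA operons. The leading explanation is that the reads are too short to bridge those repeats. From there, two stories compete: either the genes never get into a contig, or collapsed copies sit on little contigs that the ordering step throws away.

You can tell these apart in your own data. Run one tRNA predictor, with the same settings, on the reference, on all contigs, and on the ordered sequence. Align the draft to the reference and tally each locus. The first scan exposes differences in prediction, the second losses in assembly, and the third losses in ordering.

So keep every contig, and call no gene deleted until you have searched the raw reads for it, especially a lone gene far from any break.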